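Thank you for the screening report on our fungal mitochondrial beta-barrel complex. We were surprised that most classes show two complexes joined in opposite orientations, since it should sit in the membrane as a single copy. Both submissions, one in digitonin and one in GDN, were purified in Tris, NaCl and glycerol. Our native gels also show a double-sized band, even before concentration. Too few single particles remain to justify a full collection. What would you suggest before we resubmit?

The opposite orientations most likely reflect pairing during extraction or purification. We would first try 200 mM arginine, which probably weakens nonspecific contacts. It may not separate existing pairs, so start from membranes and include it from solubilization through affinity elution, checking buffer pH. You can omit it at size exclusion. Expect enrichment rather than complete conversion, and run an arginine-free control.

If too many pairs remain, we suggest a small screen.

- Lipid loss may expose a sticky face. Shorten washes and add about 0.05 mg/mL phospholipid.
- Two complexes may be sharing a micelle. Try a two- to fourfold higher detergent-to-protein ratio at extraction, and compare DDM or LMNG, watching for subunit loss.
- Polar contacts may contribute. Compare 150 and 400 mM NaCl.

Use your native gel as the readout, including fresh extract and eluate to locate where pairing starts. If it persists, try nanodiscs with excess scaffold and lipid. Please resubmit once the single-copy band dominates after a night at grid concentration, with all subunits present, and send the gel along.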